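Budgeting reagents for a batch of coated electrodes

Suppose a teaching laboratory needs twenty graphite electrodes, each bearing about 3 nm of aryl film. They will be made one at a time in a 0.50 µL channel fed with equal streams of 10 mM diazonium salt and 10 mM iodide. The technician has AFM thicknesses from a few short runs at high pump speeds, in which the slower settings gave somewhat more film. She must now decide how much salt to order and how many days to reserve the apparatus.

The natural first move is to extend that trend to a very low flow and budget for brief, economical runs. Such a budget could deliver only a third to a half of the required thickness. Growth passes through a maximum as flow falls, apparently because the iodine byproduct accumulates and captures aryl radicals.

The flow must therefore be fixed before anything is costed. Residence time equals channel volume divided by total flow, so a provisional 0.2 seconds calls for 75 µL/min per inlet. Because the optimum is only loosely known, test 25, 75 and 225 for equal durations and compare AFM step heights at one position. At the best flow, increase the duration until the film reaches 3 nm. Do not scale up linearly from a short run, since growth slows sharply after the first layer.

The salt required is concentration × inlet flow × duration × electrode count. If the pilot runs support 75 µL/min for two hours, twenty electrodes need 1.8 mmol and forty pumping hours, plus allowances for setup, priming and failures.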